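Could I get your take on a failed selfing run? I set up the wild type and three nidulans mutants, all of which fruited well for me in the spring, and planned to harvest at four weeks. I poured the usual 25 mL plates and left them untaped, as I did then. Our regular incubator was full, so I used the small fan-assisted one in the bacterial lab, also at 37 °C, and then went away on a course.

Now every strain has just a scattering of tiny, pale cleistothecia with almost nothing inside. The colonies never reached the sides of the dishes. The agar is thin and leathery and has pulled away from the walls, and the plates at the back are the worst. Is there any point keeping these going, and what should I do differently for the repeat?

Your plates almost certainly dried out, because the fan strips moisture from untaped dishes. Growth stopped before the cleistothecia could fill, and rewetting is unlikely to give a usable harvest, so I would start again. Keep them only if you need their conidia as inoculum.

For the repeat:

1. Use the regular incubator if you can, with the same medium as in spring, and pour 30 to 35 mL per plate for a larger water reserve.
2. If you must use the fan incubator, put the plates in a loosely lidded plastic box with a beaker of sterile water, away from the air outlet.
3. Grow for about two days, then tape the edges and keep them dark. Restricted air exchange and darkness usually favour sexual development, but the occasional mutant fruits worse when sealed, so leave one set untaped, as in spring. Vinyl tape lasts better than Parafilm, which tends to split at 37 °C.
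4. Check weekly and top up the water, or ask someone to if you are away. Weighing an uninoculated plate will reveal drying early, and a loss of more than about a gram a week calls for better protection.

You should see Hülle cells and young cleistothecia on the wild type within a week. Squash a few dark ones at two weeks, since plentiful red ascospores across your strains would let you harvest early and recover some lost time.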